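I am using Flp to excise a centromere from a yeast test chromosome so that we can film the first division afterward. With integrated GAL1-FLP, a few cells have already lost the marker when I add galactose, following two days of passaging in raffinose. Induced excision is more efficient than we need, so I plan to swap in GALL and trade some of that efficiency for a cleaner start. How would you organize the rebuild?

Keep GAL1 for now, because the swap will probably raise your background. GALL gives around 2% of GAL1's induced output but is more active in raffinose. The likely reason is that it lacks one of the two adjacent Gal4 sites that Gal80 needs for full repression.

First, verify that your cassette is present only once. Restreak an unexcised clone on glucose, where Mig1 adds repression, and reduce the two days in raffinose to the shortest period that still permits prompt induction. Score excision after that period and in a galactose-free control at the end of filming. If it remains too frequent, make Flp activity hormone dependent as well.

Before adopting any other promoter, test it as a single copy driving a stable fluorescent protein in your raffinose medium. Subtract reporter-free cells grown the same way, and divide by background-corrected, fully induced GAL1. A test in glucose or with a degron could make a leaky promoter look silent. Fluorescence does not measure excision frequency, so repeat the scoring with whichever strain you choose.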